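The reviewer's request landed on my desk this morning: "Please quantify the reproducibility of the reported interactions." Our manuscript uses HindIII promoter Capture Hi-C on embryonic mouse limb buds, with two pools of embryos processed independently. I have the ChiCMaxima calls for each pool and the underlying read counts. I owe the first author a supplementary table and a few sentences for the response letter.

My first thought is to count identical rows, but that would undersell the libraries. Each pool captures a thin sample of ligation products, so one loop can have its summit a few fragments away in the second pool. With ChiCMaxima I should expect fewer than 10% of calls to coincide exactly. GOTHiC might give nearly 50%, but that wouldn't establish that its loops were more believable.

What I need first is a histogram. For each call in pool A, I'll take the distance to the nearest pool B call on the same bait, then reverse the comparison. I'll allow 20 kb unless the distribution argues for something else. The table will give exact and tolerant matches, each as a fraction of that pool's total calls.

The tolerant figure will be higher, but findings differ among labs, so I can't promise a number. I'll overlay quantile-normalized, smoothed profiles to verify that our offset calls sit on common peaks. The letter must also say that this supports contacts with regions and is too coarse to identify particular limb enhancers.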